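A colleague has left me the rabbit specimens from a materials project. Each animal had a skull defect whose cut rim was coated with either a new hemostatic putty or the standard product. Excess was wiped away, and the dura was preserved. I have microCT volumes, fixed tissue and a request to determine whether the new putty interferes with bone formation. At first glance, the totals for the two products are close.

The putty sat on the rim, but bone can also grow from the outer periosteum and the dural side. Those surfaces could keep building normally while the edge stalls. Supposing the edge supplies a quarter of new bone, losing 40% there would lower the total by just 10%, even before I count old bone. Similar totals therefore can't clear this material.

I'll confirm placement from the surgical records and name edge new bone as my primary outcome before viewing slides. I need decalcified, H&E-stained sagittal sections across the center, with both faces preserved and a constant flank long enough to capture surface growth. Following cement lines and collagen orientation, I'll draw separate outlines for outer, edge and dural new bone. I'll average each by rabbit and compare products within each location, keeping the scans as a secondary measure of overall repair.

A deficit confined to the rim would fit local interference. Dural growth dominates small mouse defects, but I can't assume that for rabbits, so I'll work out the shares from the standard-product group.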